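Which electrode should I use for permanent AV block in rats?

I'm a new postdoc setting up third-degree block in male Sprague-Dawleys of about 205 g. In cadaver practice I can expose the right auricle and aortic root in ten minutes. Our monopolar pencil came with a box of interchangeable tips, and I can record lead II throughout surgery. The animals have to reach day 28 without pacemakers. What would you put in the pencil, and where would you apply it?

The rat AV node lies close enough to the surface to be destroyed for weeks without any puncture. That matters because an embedded, energized needle tends to cling to the muscle, leaving a tear and often a lethal bleed when you remove it. Don't grab a 2 mm ball from the box either. There is so little room that you should expect it to hit the aorta and kill most of the rats.

Make your own electrode from straight wire, 0.8 mm in diameter and roughly 3 cm long. Polish the working end until it is round and free of burrs, and secure the wire in the pencil with insulating tape.

With the rat anesthetized, ventilated and given analgesia under your protocol, go in between the third and fourth ribs on the right. Ease the auricle away with a pointed cotton swab, which avoids the slipping and bleeding you get with forceps or sutures. You will see a fat pad between the auricle and the aortic root. **Let the tip sit gently on the myocardium between pad and aorta, without sinking in or brushing the aorta.**

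Use coagulation mode, either 25 W for 3 seconds or 20 W for 5. Lead II should show P waves marching through a slow, steady escape rhythm. If it doesn't after a minute, repeat just once. Stay with the animal for the next two hours, as this is when trouble or renewed conduction tends to appear. Should you see bleeding, suspect the tip's size, smoothness or clearance first.

Run five-minute ECGs on days 7, 14 and 28, accepting that they can miss intermittent conduction. Finish with trichrome sections of the node alongside unpowered shams.

Not every lab gets the same results, and 0.8 mm may not be the best possible size. Verify the tip and settings in a pilot, keeping deaths in the denominator when you calculate day-28 success.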